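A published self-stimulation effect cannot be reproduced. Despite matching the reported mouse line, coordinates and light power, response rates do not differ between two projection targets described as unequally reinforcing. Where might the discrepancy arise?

The likeliest cause is a response ceiling, provided both groups press well, since unequal rewards can sustain equal rates on easy schedules. Check in this order:

1. Match the original ratio and timeout, then test for saturation with a frequency series (about 5 to 40 Hz) or a moderate or progressive ratio. For dopamine stimulation, also try a 1 second lockout after each train, which weaker rewards may fail to bridge. Pilot at both targets, since longer waits or steep ratios collapse pressing in some setups.
2. Compare effective stimulation. Pulse width, train length, fiber diameter, viral titer and expression time all matter at matched power.
3. Verify expression and fiber placement histologically, especially if both groups respond weakly.
4. Consider shared activation through passing axons or antidromically recruited collaterals. Lower power limits light spread, while local receptor blockade tests whether the target mediates responding.

If these checks pass, request the authors' program and individual data. Compare your confidence interval with their effect, since your sample may be too small or their estimate inflated.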